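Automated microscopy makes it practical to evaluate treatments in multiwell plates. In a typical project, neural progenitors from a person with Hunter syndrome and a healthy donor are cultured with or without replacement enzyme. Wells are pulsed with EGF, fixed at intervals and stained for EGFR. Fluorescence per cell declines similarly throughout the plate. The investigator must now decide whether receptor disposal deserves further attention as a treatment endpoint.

Before dropping the endpoint, differentiate the cells and add a receptor that enters differently. Storage disease neurons can degrade EGFR yet retain the lipid-raft receptor CAR, an enzyme-correctable defect that progenitors may lack.

Stimulate separate wells of healthy, patient and treated neurons with EGF or CAR's ligand, canine adenovirus type 2 fiber knob protein. Express each receptor's background-corrected fluorescence as a percentage of baseline, and judge disease and rescue separately for each. If only one persists, the defect is cargo-selective. Evidence for this pattern is limited, so check each model directly.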